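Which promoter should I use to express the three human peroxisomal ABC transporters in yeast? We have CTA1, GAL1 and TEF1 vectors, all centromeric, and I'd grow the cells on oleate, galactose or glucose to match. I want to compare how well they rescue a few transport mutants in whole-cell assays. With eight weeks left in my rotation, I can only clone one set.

Use CTA1 and induce on oleate for acyl-CoA import assays. Whole-cell fatty acid oxidation benefits from plenty of peroxisomes and beta-oxidation enzymes, and oleate induces these along with your transporter. This promoter also gives enough human ABCD1, ABCD2 and ABCD3 to complement yeast pxa1Δ pxa2Δ.

TEF1 would be better for comparing carbon sources, but glucose represses beta-oxidation, so you would end up changing medium anyway. GAL1 is useful for toxic proteins, but galactose doesn't give you the same peroxisome induction.

I'd set it up this way:

- Clone all three with the same backbone, start codon context and small C-terminal tag, so one blot compares expression. Aim for sequenced plasmids by week two and a pilot by week four.
- Grow transformants for about 24 hours in selective medium with 0.3% glucose. Shift to OD600 0.2 in 0.1% oleate, 0.2% Tween 80, 0.3% yeast extract, 0.5% peptone and 25 mM potassium phosphate at pH 6, for about 16 hours at 28 to 30°C. The rich base supports mutants that can't live on oleate.
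- Assay three independent transformants per construct, with wild type and each mutant carrying empty vector in every run. Wash the cells well, since leftover oleate competes with your substrate.
- Use more than one substrate if possible. Oleate is a good common starting point, but ABCD1 and ABCD2 favor longer chains than ABCD3, so the ranking can change.
- If you're testing rescue of ATP import, such as octanoate oxidation in an ant1Δ background, grow that set and its controls on 2% ethanol without oleate or Tween 80 (an oleate ester). Oleoyl-CoA appears to compete with ATP and can hide rescue by ABCD2 and ABCD3 even in washed cells, while ABCD1 still works. CTA1 is active on ethanol, so the same clones will do.

Freeze a pellet from every assay culture, because the same promoter won't guarantee equal protein levels. If one transporter rescues poorly, blot it and check its localization before calling it less active. If the mutants induce poorly, add 2% glycerol as a nonrepressing carbon source for all strains, which needs no recloning.

While you clone, run the assay on wild type and the untransformed mutants. You'll learn which have a large enough defect to show rescue and can spend your last month on those.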